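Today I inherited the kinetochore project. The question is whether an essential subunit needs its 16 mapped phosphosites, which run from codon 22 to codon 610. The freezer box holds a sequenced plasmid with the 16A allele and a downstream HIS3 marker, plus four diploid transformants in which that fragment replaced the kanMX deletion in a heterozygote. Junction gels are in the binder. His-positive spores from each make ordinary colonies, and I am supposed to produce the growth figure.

What do I actually know about these spores? The plasmid reads tell me what went into the cells, and the gels tell me where HIS3 ended up. Neither tells me what codon 22 is now. Each diploid had a wild-type homolog that could have overwritten some alanines by recombination or repair, and a partly restored protein could easily give ordinary colonies.

So the figure waits until I have amplified the gene from haploids of all four transformants and sequenced it end to end. I'll score all 16 codons, looking hardest at the early ones far from HIS3, and watch for mixed peaks that suggest an extra wild-type copy. I can't predict how many isolates will be complete.

Those with all 16 go into the figure. One with 14 gets labeled 14A, with two sites untested, and I won't assume those two are important just because they reverted.

If sites keep reverting, I'll supply 16A from its native promoter on a centromeric plasmid, recover deletion spores carrying it, resequence, and use wild type on that vector as my control.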